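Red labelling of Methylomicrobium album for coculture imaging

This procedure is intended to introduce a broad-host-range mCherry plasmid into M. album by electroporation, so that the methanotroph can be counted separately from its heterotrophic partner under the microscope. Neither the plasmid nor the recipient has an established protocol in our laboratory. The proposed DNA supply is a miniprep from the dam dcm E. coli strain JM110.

1. Prepare the plasmid in TOP10F as well as JM110. In the related Methylotuvimicrobium alcaliphilum, a plasmid that transforms from TOP10F gives no colonies from Dcm⁻ or Dam⁻ Dcm⁻ hosts. If lost methylation is responsible, JM110 carries the same risk, although M. album could favour either source.
2. Wash one batch of cells in autoclaved Milli-Q water and divide it, so that both preparations meet equally competent cells.
3. Pulse 1 µg of each at 1.8 kV in a 1 mm cuvette, then recover for 12 hours. These are M. alcaliphilum settings and may need adjusting.
4. Include a pulse without DNA to reveal background resistance.
5. Plate all the cells, because transformants may be scarce enough for a sample to miss them.
6. Perform the comparison three times, since small counts fluctuate, and check colonies for red fluorescence.
7. If both sources fail, revisit the delivery method. Otherwise, make the labelling stock in the host that gives more colonies across the repeats.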